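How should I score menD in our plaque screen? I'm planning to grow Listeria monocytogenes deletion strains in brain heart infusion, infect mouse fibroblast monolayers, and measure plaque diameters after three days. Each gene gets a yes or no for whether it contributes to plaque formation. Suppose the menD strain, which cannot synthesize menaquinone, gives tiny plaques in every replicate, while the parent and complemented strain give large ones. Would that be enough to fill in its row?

Yes, that would be enough, and your broth cultures are fine.

The history of the inoculum becomes a concern when a menaquinone mutant looks healthy in a brief assay. In mouse macrophages, broth-grown menD bacteria multiply normally for several hours, although bacteria grown with limiting menaquinone are impaired. Anyone wanting to call the pathway dispensable from those few hours needs a limited inoculum and an add-back control.

In your scenario, the mutant already has an obvious defect, and all you are asking is whether the gene contributes. Whatever benefit it got from the broth has failed to hide the phenotype. That is also what you should expect, because menD mutants are severely attenuated in multiday fibroblast plaque assays without any depletion. Limiting the cofactor first would not change your entry.

Measure the plaques as you do for the other strains, express the mean diameter as a percentage of the parent's in the same experiment, and show the complemented strain beside it. With the pattern you describe, mark menD as a yes.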